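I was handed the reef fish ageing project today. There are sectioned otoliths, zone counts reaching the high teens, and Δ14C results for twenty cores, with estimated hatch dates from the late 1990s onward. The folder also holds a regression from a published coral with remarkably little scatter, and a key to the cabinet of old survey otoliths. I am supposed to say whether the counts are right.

My first instinct is to overlay cores and coral, but small scatter only tells me that the colony was consistent. It could be consistently above our fish. On a falling curve, agreement would then mean that I had placed births too late. The age error is about −(coral − local otolith Δ14C)/|slope|, so 5‰ at 2.3‰ a year leaves me two years short.

I cannot reason out the sign from the site, since even river-influenced corals can read high and the causes are poorly tested.

So the cabinet comes first. I need 25 to 30 otoliths with capture dates covering three decades and several sites. I will mill adult edges about 0.2 mm deep beside the sulcus, assign formation midpoints, fit a line with 95% prediction intervals, and compare its slope and level with the coral's.

Then I will sum squared core residuals against my own line, shifting ages up to three years either way. A minimum at zero supports the counts to within about a year, provided I can establish that juveniles inhabit this water.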